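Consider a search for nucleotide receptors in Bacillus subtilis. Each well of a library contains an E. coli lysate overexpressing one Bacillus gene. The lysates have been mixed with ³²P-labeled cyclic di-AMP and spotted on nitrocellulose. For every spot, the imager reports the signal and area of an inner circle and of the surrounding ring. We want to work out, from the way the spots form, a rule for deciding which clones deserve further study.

The usual rule selects plate outliers and tests competitors afterward. Its flaw is that binders hidden by background never get retested. To see whether that matters here, start with the spot.

Free probe spreads throughout, whereas bound probe stays central. The ring therefore estimates free signal per area, giving

f = (inner signal − inner area × ring signal per area)/total signal.

Most clones do not bind, so their plate supplies the reference, with added controls excluded:

Z = (f − plate mean)/plate standard deviation.

With pppGpp as the probe, GTP-binding proteins can raise both the mean and the deviation, shrinking a selective binder's Z. Unlabeled GTP multiplies the apparent Kd at shared sites by 1 + [GTP]/Kd(GTP), which justifies screening a whole library with and without 100 µM GTP.

Here, however, the probe is cyclic di-AMP, which ordinary GTP sites do not capture. Blocking those sites would reduce neither term. The usual rule therefore stands: screen without competitor, advance wells above Z = 2.5, and establish affinity and specificity with the purified hits.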